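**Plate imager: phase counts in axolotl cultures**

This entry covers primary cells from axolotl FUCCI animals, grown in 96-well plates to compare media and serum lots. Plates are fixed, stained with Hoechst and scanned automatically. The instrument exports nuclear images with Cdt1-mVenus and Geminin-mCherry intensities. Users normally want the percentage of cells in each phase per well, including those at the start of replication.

1. **Film some cells through one complete cycle.** Reports from other labs are mixed, so verify the color order locally. Expect overlap at G1/S and again at G2/M, which color-based software will merge.
2. **Keep EdU in the medium until fixation, for longer than G2 plus M.** Stop before labeled daughters can reach G1/S. Brief exposure misses both overlapping groups, because one precedes detectable replication and the other follows it. Test several durations, since spinal cord's nine-hour G2 plus M may not apply.
3. **Classify condensed mitoses first.** They also show both colors. Then record mVenus alone as G0/G1, mCherry alone as S/G2, and neither as unassigned.
4. **Record double positives as G1/S if EdU-negative and G2/M if EdU-positive.** Only the latter have replicated. Per well, G1/S equals the double-positive fraction times its negative share. Without EdU, write "G1/S or G2/M."
5. **Validate each medium, because timing can shift.** Mitoses and most mCherry-only nuclei should contain EdU. Prolong exposure if mitoses do not, and trim it if many mVenus-only nuclei do.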